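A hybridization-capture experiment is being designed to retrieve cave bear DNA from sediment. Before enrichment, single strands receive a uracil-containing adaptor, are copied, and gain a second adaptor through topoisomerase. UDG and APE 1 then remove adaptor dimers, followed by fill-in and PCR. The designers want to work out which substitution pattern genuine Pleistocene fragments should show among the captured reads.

The telling detail is that fill-in comes after digestion. Follow one molecule through the workflow.

Age converts some cytosines to uracil, which sequences as thymine. Single-stranded libraries should therefore show excess C-to-T at both ends. Copying records those uracils, but topoisomerase attaches the second adaptor to the original, so the copy still depends on that strand for completion. Cutting the original at its uracils thus endangers the record, and capture cannot retrieve what never amplified.

The result can be a flat 3′ profile alongside normal yield, mapping and 5′ damage. This reasoning does not explain that asymmetry, and evidence is sparse, so check digested against undigested aliquots.

It follows that dimer control should avoid recognizing uracil. Substitute the abasic analogue dSpacer for uracil in a short, HPLC-purified, 5′-phosphorylated first adaptor, and drop both enzymes. Use uracil-tolerant polymerases for copying and PCR, retaining five minutes of fill-in at 72°C before denaturation. Both ends should then show damage. The cost is weaker suppression at very low input, so run dilutions and a blank before capture.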